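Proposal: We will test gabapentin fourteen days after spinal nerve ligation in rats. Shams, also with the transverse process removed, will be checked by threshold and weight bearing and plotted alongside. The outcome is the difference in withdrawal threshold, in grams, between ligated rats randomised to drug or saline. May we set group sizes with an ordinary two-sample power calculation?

Review: An operated control gives me pause, since a reference with its own activity distorts anything measured from it. In enzyme rescue assays, empty-vector cells can retain methylation, possibly through a related enzyme, making weak variants look weaker.

Likewise, two-week shams can be hyperalgesic despite normal thresholds and weight bearing. Findings vary between labs, so a claim of recovery would need checking by graded responses to strong forces, with the change in curve area compared against naive rats.

But no sham value enters your outcome. Both compared groups are ligated, and their difference stays the same however sore the shams are. Use the ordinary calculation, with the variance among ligated rats and the smallest drug effect worth detecting.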